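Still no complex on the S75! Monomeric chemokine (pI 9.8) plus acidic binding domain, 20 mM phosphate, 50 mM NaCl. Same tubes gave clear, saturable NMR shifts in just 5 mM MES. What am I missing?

You're probably losing a weak, electrostatic complex to salt and dilution. Your column buffer has at least 20 times the ionic strength of the MES, about half from phosphate, which can also compete for the chemokine's basic sites.

1. Dialyze both into your NMR buffer with at most 5 mM NaCl, check the mixture for precipitation, and run the S75 in that. Even 10 mM NaCl can be too much.
2. Judge co-elution by SDS-PAGE against each protein alone. Free chemokine may stick, which is tolerable, but a missing peak doesn't prove binding. Recover it with high salt.
3. Add 5, 10, 20 and 50 mM NaCl, then 20 mM phosphate, to the NMR sample at constant pH. Peaks returning toward their free positions confirm the buffer effect.
4. Smoothly moving shifts indicate fast dissociation, so the column may still fail. If so, load concentrated protein with one partner in the running buffer above the Kd, or crosslink with EDC/sulfo-NHS.

Either way, fit the Kd by NMR, including at 150 mM NaCl, since low-salt binding can be nonspecific and doesn't establish physiological relevance.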